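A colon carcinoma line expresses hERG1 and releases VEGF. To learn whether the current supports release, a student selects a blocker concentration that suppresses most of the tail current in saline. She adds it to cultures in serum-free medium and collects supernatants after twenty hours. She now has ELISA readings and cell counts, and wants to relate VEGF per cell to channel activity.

Suppose, for illustration, that a fraction f of secretion depends proportionally on the current. Blocking a fraction b then gives

treated secretion / control secretion = 1 − f × b.

A ratio near one can mean that either f or b is small. Secretion alone cannot separate them, however precisely it is measured.

Substituting the saline value for b assumes that potency carries over into medium. Yet much of it can disappear within minutes, even without serum. Therefore b must be measured using incubated medium.

Hold hERG1-expressing cells at 0 mV for 10 seconds and measure the tail at −120 mV. Then

b = 1 − tail in drug-containing medium / tail in drug-free medium.

Since b may change with time, test medium incubated for fifteen minutes and for twenty hours with cells. Since evidence is too sparse to predict the loss, test from the saline dose to several tens of times higher.

Finally, measure secretion across doses reaching strong, lasting block, with specificity controls for any increase. Only when b is near one does unchanged secretion imply a small f.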